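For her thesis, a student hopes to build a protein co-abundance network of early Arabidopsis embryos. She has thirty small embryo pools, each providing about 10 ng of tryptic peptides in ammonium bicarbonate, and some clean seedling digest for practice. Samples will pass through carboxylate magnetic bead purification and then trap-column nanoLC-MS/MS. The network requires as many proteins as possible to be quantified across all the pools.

Nanogram digests lose peptides during bead purification, probably by adsorption, which leaves gaps in a network's input.

**What should she change first?**

She should supply polyethylene glycol (PEG) before the beads. Mixing 14.25 µL digest with 0.75 µL of 2% aqueous stock (PEG 200, 400, 600, 3000, 4000 and 8000 in equal shares) gives 0.1%. Purification then proceeds normally. With a trap, 0.01–0.1% can turn the loss into a net gain, with perhaps a third more signal than unpurified digest.

**Would SDS do, given that the beads can remove 5%?**

No. That tolerance applies at 250 ng and drops with peptide amount. At her input, she should expect 1% SDS to widen peaks and forfeit about three identifications in four. Even 0.1% would only roughly break even.

**How should she confirm the dose before using embryos?**

The evidence is narrow, so she should purify 10 ng seedling aliquots with 0, 0.01 and 0.1% PEG in triplicate, alongside unpurified controls. After checking identifications, peak widths and late-eluting intensities, she should apply the lowest dose with full benefit to every pool.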